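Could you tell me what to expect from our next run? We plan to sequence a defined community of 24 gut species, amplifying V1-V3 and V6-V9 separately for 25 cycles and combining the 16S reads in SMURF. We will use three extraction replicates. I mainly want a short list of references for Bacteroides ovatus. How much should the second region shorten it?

Your two measurements will be tied together by an assumption that the fit never tests. Whatever is wrong with such an assumption tends to reappear in the output. Brain imaging shows a similar pattern: supplying a standard map of where tissues ought to lie can skew a scan's classification, apparently toward too much white matter.

SMURF's preconception is that each reference contributes equally to every region it amplifies. If B. ovatus amplifies better in V6-V9, the spare reads can be credited to references predicted to amplify only there. Sequencing errors attract further near-matches, and you could lose resolution that one region had already provided.

So the list may not shorten at all, because the joint run fits counts and does not intersect candidates. Expect an average gain, but on limited evidence, roughly four species in ten do better with their best single region.

Run the whole community three ways with the same settings: V1-V3, V6-V9 and both. In each, gather all B. ovatus groups, share their frequencies equally among members, and normalize to proportions p. Report exp(−Σ p ln p) for all three, and take the lowest-scoring list as provisional.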